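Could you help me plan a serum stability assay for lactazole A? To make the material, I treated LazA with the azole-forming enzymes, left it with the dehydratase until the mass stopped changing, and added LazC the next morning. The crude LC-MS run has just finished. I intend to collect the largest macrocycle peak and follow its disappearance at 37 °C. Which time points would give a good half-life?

Without LazC, the dehydratase eventually converts all five free serines, even with the azoles already installed. Native lactazole needs only four dehydrations, so your largest peak is probably Dha4-lactazole, and you would measure the wrong compound's half-life.

Before choosing time points, extract the doubly charged ions at m/z 692.20 (overdehydrated), 701.20 (native) and 710.21 (underdehydrated). Remake the material with every enzyme present from the start. Merely moving LazC into the dehydratase step favors the heavy product. Match retention time and MS/MS to authentic lactazole A, then run a pilot time course.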